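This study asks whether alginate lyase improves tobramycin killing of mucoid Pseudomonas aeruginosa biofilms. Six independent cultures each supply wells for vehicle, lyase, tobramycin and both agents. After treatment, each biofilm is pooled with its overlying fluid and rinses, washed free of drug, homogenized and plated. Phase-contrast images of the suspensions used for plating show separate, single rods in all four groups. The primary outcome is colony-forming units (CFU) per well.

The primary analysis will compare the combination directly with tobramycin alone.

That comparison can mislead when a matrix-degrading enzyme splits clumps that survive homogenization in the other groups. A clump produces just one colony, so the enzyme-treated samples then give more colonies per survivor, and killing is understated. Here, the plated suspensions consist of single rods in every group. A colony represents the same thing throughout, and no adjustment or further dispersal step is needed.

Counts will be converted to log10 CFU per well. Within each culture, we will subtract the tobramycin value from the combination value. We will report the mean of the six differences, d, with a paired 95% confidence interval, and express the additional kill as 100 × (1 − 10^d) percent. The vehicle and lyase groups will show what each agent does by itself.

An interval entirely below zero will indicate that the combination leaves fewer culturable survivors. An interval spanning zero will be reported as no detectable extra killing, together with the largest benefit it allows.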